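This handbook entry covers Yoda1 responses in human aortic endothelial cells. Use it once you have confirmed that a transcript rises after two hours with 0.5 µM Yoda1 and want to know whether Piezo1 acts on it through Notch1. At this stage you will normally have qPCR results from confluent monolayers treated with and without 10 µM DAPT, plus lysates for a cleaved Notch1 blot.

1. Treat a modest reduction by DAPT as unresolved, even if cleavage is blocked. The drug can also cost you roughly a third of the calcium signal that starts the response.

2. Repeat with 5 µM GI254023X and confirm loss of cleavage at 30 minutes. This ADAM10 inhibitor is expected to spare calcium entry, which separates the two explanations.

3. Record fura-2 responses with each inhibitor present, copying your treatment schedule. DAPT's effect is poorly characterised across cells and timings, so a borrowed value will not do.

4. Calculate calcium loss as 1 − (inhibitor area / vehicle area). Use baseline-corrected 340/380 areas minus their no-Yoda1 controls, over one window long enough to count sustained entry.

5. Report calcium and transcript losses side by side. Subtracting them assumes a linear relationship that may not exist.

6. Confirm by NOTCH1 knockdown, rechecking calcium, because neither protease acts solely on Notch1.

7. Conclude dependence when induction falls under treatments that leave calcium normal. An effect unique to DAPT suggests a weakened stimulus.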